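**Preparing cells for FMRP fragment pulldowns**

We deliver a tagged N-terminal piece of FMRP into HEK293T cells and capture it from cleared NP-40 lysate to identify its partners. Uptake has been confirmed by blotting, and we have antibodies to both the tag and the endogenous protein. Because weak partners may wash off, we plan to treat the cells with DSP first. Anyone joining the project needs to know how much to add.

1. Plan around 10 µM. The customary 0.5–2 mM is roughly a hundred times higher and can send most of this bait into the discarded pellet.
2. Pilot 0, 0.5, 1, 5, 10, 25, 50 and 100 µM, using fresh stocks in dry DMSO. A series ending at 50 µM would miss the expected 1–10 µM window.
3. Treat washed cells in PBS for 30 minutes at room temperature. Fix the density and volume, since reagent per cell may matter.
4. Add Tris, pH 7.5, to 20 mM for 15 minutes to stop the reaction.
5. Lyse, spin and keep both fractions, because the pellet reveals lost bait.
6. Blot equal cell equivalents for the fragment and endogenous FMRP, reducing the samples to cleave the crosslinks.
7. Adopt the highest dose before either pellet-to-supernatant ratio clearly exceeds its untreated value. Go lower if 0.5 µM already raises it.
8. Check for larger species on a non-reducing gel and compare partner recovery without DSP, since solubility alone does not demonstrate crosslinking.
9. Repeat after changing the bait, expression level or buffer, because support for these doses is limited.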